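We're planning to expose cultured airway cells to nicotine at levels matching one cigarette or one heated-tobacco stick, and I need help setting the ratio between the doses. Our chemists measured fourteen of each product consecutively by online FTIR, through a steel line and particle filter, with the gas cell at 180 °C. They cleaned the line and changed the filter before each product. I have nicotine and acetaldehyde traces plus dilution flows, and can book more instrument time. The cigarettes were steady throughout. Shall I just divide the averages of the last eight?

Base the heated-tobacco dose on the first sticks after cleaning. Using the last eight could underdose those cultures and make that condition look misleadingly mild. Condensate from successive sticks can trap a growing share of the nicotine before it reaches the FTIR, leaving smaller, delayed peaks. Neither steady cigarettes nor a hot gas cell rules that out.

1. Recalculate all the yields. Integrate nicotine mass concentration above background, including the trailing signal, and multiply by total diluted flow expressed at the same temperature and pressure.

2. Treat your fourteen sticks as a pilot. Graph their yields in order, along with the time by which nicotine peaks after acetaldehyde.

3. Keep the unbroken opening stretch in which the peaks stay together and yield holds up. Plan on three or four sticks, but follow your graphs, because little is known about how this varies among rigs. If timing and recovery hold throughout, you can keep everything.

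4. Book several runs of that length, each with a short, cleaned line and another filter. Log sample flow, and choose a dilution that spares the filter without pushing the nicotine tail below quantification.

5. Fix your cutoff. I suggest excluding everything from the first stick whose delay has grown by over one scan interval, or whose yield has fallen by over twice the standard deviation of your first-stick replicates. That is a working rule that has not been tested.

6. Confirm that cleaning recovers the original response, and puff air alone to look for lingering nicotine. Have both products checked by pad collection and chromatography, as droplets can be lost even on a clean filter.

7. Average the retained sticks per run, then average the runs. Divide by the cigarette mean, which can include all the steady readings. Multiply your cigarette-equivalent dose by this ratio to obtain the heated-tobacco dose, and report the cutoff and between-run spread with it.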